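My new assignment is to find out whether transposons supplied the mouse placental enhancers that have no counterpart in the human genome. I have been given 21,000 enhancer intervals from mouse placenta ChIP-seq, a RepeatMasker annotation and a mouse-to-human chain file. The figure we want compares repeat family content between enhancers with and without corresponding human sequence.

Alignment pipelines anchor and filter matches differently, so at this evolutionary distance each misses orthologous regions that another finds. If I define "no counterpart" from the chain file alone, I will mix old, shared sequence into the very group whose origin I am trying to explain. That could dilute or distort any repeat enrichment. Perhaps half of the group could be misplaced, although that estimate rests on little evidence and I must count it here.

So the classification comes first. I'll lift the intervals with minMatch=0.1, then look them all up in the mammalian EPO alignment from Ensembl, converting coordinates if the assemblies differ. One base aligned to a human base, rather than a gap, is enough. A multispecies alignment built from my own chains would largely repeat their omissions. An enhancer enters the non-alignable group only if neither source places it.

Since a union also collects false alignments, I'll confirm that shared placements agree and inspect flanking gene order for some rescued enhancers. Then I can compare repeat families, and rerun the comparison with a stricter aligned-base requirement.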